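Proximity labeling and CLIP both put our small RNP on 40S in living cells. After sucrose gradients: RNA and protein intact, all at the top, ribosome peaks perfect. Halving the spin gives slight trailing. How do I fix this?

Your RNP is most likely falling off the 40S during the run, and I'd crosslink the cells before lysis. Gradients continually separate a released particle from its partner, so a fast-exchanging interaction can be real in cells and still end up entirely at the top. The trailing in the shorter spin fits that, although it doesn't prove it.

A labile RNP can need about 2% formaldehyde, far more than usual polysome protocols use. Yours may differ, so try 0, 0.5, 1, 2 and 3% for ten minutes at room temperature. Quench with 100 mM glycine, wash and lyse in HEPES buffer. Heavily fixed cells resist lysis, so sonicate on ice (five 10-second microtip pulses at about 30% output), which fixed polysomes survive. Choose the dose where the RNP's share at 40S and heavier levels off, or the highest that still lyses efficiently, and accept broader peaks. Check the clearing pellet, since overfixation loses material there. Before extracting RNA, treat fractions with 2% sarkosyl, 10 mM EDTA and proteinase K for an hour at 42°C and another at 55°C, or the crosslinked RNA will be lost to the interphase. Take your protein aliquots first, and heat those at 95°C for 15 minutes.

The other main possibility is that your buffer or dilution releases it at lysis. Keep the lysate concentrated, use 50 to 100 mM potassium acetate with about 5 mM magnesium, and omit heparin and deoxycholate from unfixed preps, where they can strip factors while leaving beautiful ribosome peaks. Less likely, binding needs a transient initiation state that decays after harvest, which fixing in cells should also capture.

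For a quick comparison, pellet ribosomes through small cushions from fixed cells, lysate fixed immediately before spinning, and unfixed lysate in both your current and the gentler buffer. Rescue by lysate fixation points to loss during the spin, rescue by buffer alone points to stripping, and rescue only in fixed cells points to loss at lysis. Heavy fixation may capture bystanders, so on the final gradient, confirm that the RNP and eIF3 peak with 40S while GAPDH stays on top, ideally with a binding mutant guided by your CLIP data as a negative control.

If you need native material, try a rapid 40S immunoprecipitation or a size-exclusion spin column, both of which leave much less time for dissociation.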